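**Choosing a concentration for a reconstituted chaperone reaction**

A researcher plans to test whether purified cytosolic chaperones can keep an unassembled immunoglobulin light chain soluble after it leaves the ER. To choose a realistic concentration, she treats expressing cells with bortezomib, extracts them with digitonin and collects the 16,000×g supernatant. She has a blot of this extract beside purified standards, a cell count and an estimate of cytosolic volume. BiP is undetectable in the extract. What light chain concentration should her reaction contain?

The reaction should be based on light chain that cytosolic chaperones can reach. The present extract gives only an upper bound on the free amount recovered, because it also contains transport vesicles. Light chain travelling between the ER and Golgi can occupy these carriers while BiP remains behind. Dividing the whole signal by cytosolic volume could therefore give far too high a concentration.

Prepare fresh material by holding about two million cells on ice for 10 minutes in 100 µl of isotonic buffer containing 0.01% digitonin, retitrating for the cell type. Sediment at 16,000×g for 10 minutes at 4°C, reserving the pellet and some supernatant. Next comes the decisive step: spin the remainder at 100,000×g for 30 minutes at 4°C and retain both fractions.

Blot all fractions beside the standards. Accept the cleared extract if it contains Hsp90 but no BiP, PDI or ERGIC-53, which marks vesicles. Expose both supernatants to trypsin, initially 0.3 mg/ml for one hour at 4°C. Free chain is digested, whereas enclosed chain survives until Triton X-100 is added. Detergent-free immunodepletion, controlled with an irrelevant antibody, gives a second test.

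After adjusting for cell equivalents, the soluble cytosolic fraction is final supernatant / (final supernatant + both pellets). For the reaction, divide the moles of light chain per cell in the final supernatant by the cytosolic volume per cell.

No standard correction can replace this measurement. Vesicles may contribute a minor share or the entire signal, and the supporting evidence is limited to qualitative blots in one cell line.

The estimate omits aggregated and surface-bound chain, which protease protection and flotation of the pellets can reveal. It also describes bortezomib-treated cells. Finally, check for signal peptide cleavage, since chain that never entered the ER would also appear free.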